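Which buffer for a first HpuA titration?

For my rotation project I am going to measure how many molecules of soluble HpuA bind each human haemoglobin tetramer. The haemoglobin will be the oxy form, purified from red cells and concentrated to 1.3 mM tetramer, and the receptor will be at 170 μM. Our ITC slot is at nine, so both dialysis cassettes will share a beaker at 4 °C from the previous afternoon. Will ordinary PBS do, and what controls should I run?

The detail that matters is the night both proteins will spend in buffer with no reductant. Human oxyhaemoglobin and one version of HpuA, at concentrations like yours, can lose their interaction under exactly that treatment, despite the cold. The ITC then suggests that there is no binding at all.

Oxidation of the concentrated haemoglobin and oxidation of free cysteines on the receptor are both untested explanations. Since either protein could be the casualty, look after both. Fresh or diluted haemoglobin would do nothing for a spoiled receptor.

Here is what I would do:

1. Start with fresh haemoglobin at 1.3 mM tetramer and fresh HpuA at 130–200 μM. Your 170 μM suits low-micromolar binding.
2. Make a large excess of PBS containing 1 mM β-mercaptoethanol, and dialyse both cassettes in it overnight at 4 °C. This is the important change. Its support is hands-on experience, as no head-to-head test against plain PBS is documented.
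3. Save some dialysate in the morning.
4. Titrate haemoglobin into HpuA at 25 °C.
5. Repeat the same injections with only dialysate in the cell. Haemoglobin tetramers come apart when diluted, which produces a heat signal even without receptor.
6. Subtract that blank, then fit the stoichiometry and affinity.

You can use ordinary PBS if you drop the dialysis. Gel-filter both proteins just before your slot, promptly titrate 600–800 μM HpuA into 20–40 μM haemoglobin, and subtract injections of HpuA into buffer. Expect the affinities from the two routes to agree within about twofold, though receptor solubility may stop you completing the curve. This is the better route when essential disulphides are at risk, as with haemoglobin:haptoglobin complexes.

For free haemoglobin and a nine o'clock start, keep the dialysis and put the β-mercaptoethanol in the beaker.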